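A ribosome biochemist naturally assumes that a ribosomal protein travels with its ribosome. Yet splitting ribosomes with EDTA removes magnesium, loosens their RNA and releases some proteins. The marker RPS10 then turns up far from its own subunit, looking unattached.

Cell culturists meet something similar when repeatedly harvesting cells from heart tissue in serum-free medium. The harvesting enzyme probably removes the dish's adhesive coating too, so later yields can collapse and productive tissue seems spent. In both cases, preparation removes more than intended.

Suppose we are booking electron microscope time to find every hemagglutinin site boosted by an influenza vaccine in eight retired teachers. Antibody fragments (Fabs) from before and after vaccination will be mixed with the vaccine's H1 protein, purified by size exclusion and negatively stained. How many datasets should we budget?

Here too, attachments must outlast a separation, and the feeblest fail first. The column corresponds to the EDTA or enzyme, and weakly bound Fabs to the lost material. Antibodies recalled from earlier infections can grip the vaccine protein poorly, and probably fall off during purification. Sixteen datasets could therefore undercount boosted sites.

A dish can be recoated, but extra Fab won't stop dissociation. These antibodies can, however, appear on a strain resembling the one that first induced them. Add two H1 proteins from the teachers' earlier years, and map both bleeds separately on all three. Budget 48 datasets, each of 100,000–400,000 particles.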